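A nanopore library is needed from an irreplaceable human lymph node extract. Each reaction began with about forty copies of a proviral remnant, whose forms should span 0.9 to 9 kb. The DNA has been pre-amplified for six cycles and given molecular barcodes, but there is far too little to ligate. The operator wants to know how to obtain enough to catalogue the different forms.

A quick calculation, (1.9/1.5)^40, would wrongly condemn pooled amplification by predicting a roughly 10,000-fold excess of short products. Those gains are guesses, and they ignore what purification and fresh reagents can do.

Run four ten-cycle long-range rounds with universal primers and ten-minute extensions at 65°C. Between rounds, purify with 1.0× beads and move 10 µl of the 30 µl eluate into new mix. Expect sufficient DNA, including full-length bands, though proportions may shift. Evidence is limited, so check lengths against limiting dilution, and fractionate only if long forms have disappeared.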